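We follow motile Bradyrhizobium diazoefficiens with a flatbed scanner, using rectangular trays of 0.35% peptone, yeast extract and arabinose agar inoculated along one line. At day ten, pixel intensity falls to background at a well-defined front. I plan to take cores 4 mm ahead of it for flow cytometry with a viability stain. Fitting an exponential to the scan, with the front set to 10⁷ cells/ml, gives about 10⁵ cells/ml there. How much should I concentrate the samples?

Hold off on concentrating them, because you may need to dilute. Clear agar that far ahead of swimming Bradyrhizobium can contain about 10⁷ CFU/ml, roughly 100 times your estimate. A scanner can miss many cells in a thin, hazy layer, so the density you assigned to the front may be too low. Swimmers also appear to move ahead without reaching full density, which your fit would miss.

Sample several distances, working towards the inoculation line, and extend the pilot outward until counts reach the detection limit. Take blanks from an uninoculated tray. Disperse 100 µl of agar in 900 µl of diluent by vortexing for 30 seconds, shaking for 10 minutes and vortexing again. Strain out gel fragments and try several dilutions on the cytometer, since crowded samples cause coincident events.

Cross-check unstrained suspension with triplicate 20 µl drops at total dilutions of 10⁻² to 10⁻⁶. After about five days, calculate CFU/ml as colonies/(0.02 × total dilution). Applying round-colony figures to a straight front is an inference, so let this pilot set your working dilution.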